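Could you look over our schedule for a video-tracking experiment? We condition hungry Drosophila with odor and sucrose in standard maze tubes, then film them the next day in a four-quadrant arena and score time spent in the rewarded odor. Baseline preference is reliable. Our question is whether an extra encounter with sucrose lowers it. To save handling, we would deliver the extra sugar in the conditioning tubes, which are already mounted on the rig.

An unchanged preference from that schedule could wrongly suggest that extra sugar does nothing. Maze tubes leave this memory intact, and better tracking cannot fix that.

At three hours, move the flies for five minutes into housing-style agar vials lined with dried sucrose paper, alongside plain-paper controls. Keep them on sugar-free agar until filming. Add no scent, since an unfamiliar odor protects the memory. Even vial-trained flies respond in vials, so choose the container for its resemblance to housing. Nobody knows which feature matters, so check any substitute, including your arena, against vials.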